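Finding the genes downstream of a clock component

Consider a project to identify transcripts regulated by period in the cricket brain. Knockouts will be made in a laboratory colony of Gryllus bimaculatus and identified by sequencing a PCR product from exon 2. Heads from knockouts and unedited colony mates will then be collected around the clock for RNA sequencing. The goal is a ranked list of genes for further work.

The ranking depends on the controls having functional period. One white-eyed colony carries a natural null deletion that prevents exons 2 and 3 from amplifying, and its presence elsewhere is unsettled. Homozygotes look like PCR failures, and using them as controls would shrink expression differences. Heterozygotes should give normal traces.

Establish two intact copies before breeding. Accept an uninjected cricket showing two alleles at the target. Also accept an unedited one if it, or both its parents, has verified sequence and dosage throughout the gene.

Test all others by replicate qPCR on leg DNA, validated locally because its accuracy here is not established. Calculate ΔCt as the exon 2 Ct minus that of a single-copy autosomal reference. Subtract the ΔCt of an uninjected calibrator with two exon 2 alleles to obtain ΔΔCt. With efficiencies near 100%, relative dosage is 2^(−ΔΔCt). Keep values near 1, repeat borderline ones, and confirm those near 0.5 or zero with exon 3.

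As a first remedy, exclude confirmed cases from founders, mates and controls. Recheck offspring and apparent edited homozygotes before making libraries.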